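RT-PCR is meant to show which splice forms a sample contains. When long and short forms are amplified together, however, their strands can pair with each other, giving looped hybrids that look like further forms on a gel.

Fluorine-18 labelling is meant only to attach an isotope. But base in the heated mixture can convert a protected amino acid ester partly into its mirror image, so that the product is more mixed than the precursor. By different mechanisms, both procedures generate variety.

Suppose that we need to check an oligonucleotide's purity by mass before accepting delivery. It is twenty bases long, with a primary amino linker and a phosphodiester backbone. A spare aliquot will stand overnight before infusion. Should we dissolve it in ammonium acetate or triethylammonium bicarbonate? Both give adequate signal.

The overnight stand is our preparative step, and any reaction during it will be scored against the supplier. The linker is the vulnerable site, as the ester's stereocentre is in labelling, so purity could read low.

Trialkylamines, even fresh or distilled, can contain aldehydes that modify peptide N-termini. Triethylamine's acetaldehyde adds 26.016 Da. The same reaction on a linker in dilute buffer is plausible but needs checking.

1. Choose ammonium acetate.
2. If the triethylammonium buffer becomes necessary, add n-propylamine at 7–9 mol% of its triethylamine, and wait 20 minutes at room temperature.
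3. Compare ammonium acetate, untreated buffer and pretreated buffer. A reagent adduct should appear only in untreated buffer.
4. Keep pretreated aliquots out of amine-reactive labelling, where propylamine competes.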